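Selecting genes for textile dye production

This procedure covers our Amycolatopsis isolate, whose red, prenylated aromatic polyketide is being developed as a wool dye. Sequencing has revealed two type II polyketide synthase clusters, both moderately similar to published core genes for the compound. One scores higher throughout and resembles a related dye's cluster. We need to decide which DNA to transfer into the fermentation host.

1. Keep both candidates. Core similarity follows descent, so the producer may score lower throughout and lack the resemblance to a related dye's cluster.

2. Run genome-wide tblastn with characterized aromatic prenyltransferases, because prenylation distinguishes this dye.

3. Provisionally credit the entire dye to the cluster combining an intact prenyltransferase with a complete minimal synthase, even if it ranks second. It needs no borrowed backbone. If both or neither qualify, leave the choice open.

4. Confirm by ketosynthase knockout and complementation before scaling up, because this guide has worked unevenly across laboratories.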